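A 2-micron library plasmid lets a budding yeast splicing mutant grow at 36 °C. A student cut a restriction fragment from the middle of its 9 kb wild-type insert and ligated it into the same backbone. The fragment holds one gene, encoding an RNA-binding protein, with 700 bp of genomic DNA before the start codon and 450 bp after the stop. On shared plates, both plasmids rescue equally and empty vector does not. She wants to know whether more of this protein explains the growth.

A ribosome reads from the start codon to the first in-frame stop. A cloned gene therefore acquires a foreign tail when a vector junction or tag displaces its own stop, and rescue could then reflect the altered protein.

Here, 450 bp of genomic DNA follow the native stop, so translation ends before reaching the vector in either plasmid. Both encode the normal protein, and the subclone already tests the intact, untagged gene. It follows that the usual reading holds. She can report dosage suppression by this gene without building anything else.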